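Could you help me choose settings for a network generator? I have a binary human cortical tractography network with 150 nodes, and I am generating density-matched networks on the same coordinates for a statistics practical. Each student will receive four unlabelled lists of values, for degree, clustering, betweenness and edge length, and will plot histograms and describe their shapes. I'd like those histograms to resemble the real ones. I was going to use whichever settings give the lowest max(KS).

Your plan is sound. That score causes trouble when it is read as evidence that connections and hubs are in the right places, because it responds more to misplaced short edges than to the long ones that do more to move hubs. Your students receive only unlabelled lists, so nothing depends on location. You need matching distributions, which is what max(KS) measures.

1. Compute degree, clustering and betweenness for every node of the real network, and the length of every edge.
2. Generate several networks at each setting and compute the same quantities, using the same definition of length.
3. For each quantity, find the largest absolute gap between the generated and real cumulative distributions. The greatest of the four gaps is max(KS).
4. Choose the setting with the lowest average score, so that one lucky draw doesn't decide it.
5. Generate fresh networks at that setting and overlay their histograms on the real ones.

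If the shapes agree well enough for teaching, export the lists and run your practical.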